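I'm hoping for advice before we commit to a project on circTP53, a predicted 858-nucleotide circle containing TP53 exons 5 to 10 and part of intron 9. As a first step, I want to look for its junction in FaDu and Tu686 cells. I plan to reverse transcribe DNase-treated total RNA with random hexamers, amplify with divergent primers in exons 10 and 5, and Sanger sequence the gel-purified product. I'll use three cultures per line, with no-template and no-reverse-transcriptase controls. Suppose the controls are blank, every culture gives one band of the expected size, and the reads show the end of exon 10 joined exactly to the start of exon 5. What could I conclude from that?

Let's follow the RNA. In the cell, back-splicing would join the exon 10 donor to the exon 5 acceptor. That covalent junction survives lysis and DNase treatment, and random hexamers copy it without needing a poly(A) tail. Our divergent primers then face each other across it, whereas on ordinary TP53 messenger RNA they point apart.

Could DNA give us that band? After DNase treatment, blank no-reverse-transcriptase controls effectively exclude it. A tandem duplication could still be transcribed into linear RNA with this junction, but we would need suitable rearrangements in two separate lines, which is unlikely. Trans-splicing is also possible, though usually rare.

Could our enzymes create the join? Reverse transcriptase can switch templates, and the controls would miss that. However, switching favours short repeats and has no particular reason to land on splice sites. One product joined exactly at both exon boundaries in all six cultures makes this a poor explanation, especially if we find no repeat there.

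We could therefore conclude that both lines express RNA with the predicted exon 10 to exon 5 junction, most likely from a back-spliced circle. That justifies continuing. The junction alone does not formally prove circularity or establish abundance, the 858-nucleotide length or the intron 9 segment. Before committing fully, we should test RNase R resistance against linear TP53, quantify the junction, and sequence around the whole circle.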